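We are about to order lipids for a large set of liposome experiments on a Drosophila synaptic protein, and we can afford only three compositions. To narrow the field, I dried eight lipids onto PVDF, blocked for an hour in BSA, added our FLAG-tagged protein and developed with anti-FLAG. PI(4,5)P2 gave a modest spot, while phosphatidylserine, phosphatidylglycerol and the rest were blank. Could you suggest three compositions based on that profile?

Repeat the screen before ordering, because those blanks may include real partners. BSA applied ahead of your protein can suppress binding, possibly by covering the lipid head groups. Mix your protein at 1–5 µg/mL into freshly made 3% BSA in PBS with 0.1% Tween 20, and lay a newly spotted, dried membrane straight in it. Rock for 1.5 hours, then wash and detect as before. This approach has had little testing, so image a pre-blocked twin alongside, with equal protein incubation. Choose your compositions from the reproducible hits, and let the liposomes confirm them.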